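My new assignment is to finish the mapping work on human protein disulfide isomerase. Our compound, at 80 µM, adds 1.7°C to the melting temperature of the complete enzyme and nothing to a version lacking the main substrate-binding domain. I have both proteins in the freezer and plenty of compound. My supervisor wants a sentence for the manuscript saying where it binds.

I cannot write that sentence yet. Deleting the domain also removed hydrophobic surface, so even detergent might show this pattern. I will remelt both proteins with 80 µM CHAPS alongside the compound, comparing replicates against matched vehicle. Published experience is inconsistent, and detergent could raise or lower the melting temperature, so I need my own sign and magnitude. A match would leave the site unproven. Either way, I will titrate by surface plasmon resonance and name the domain only if the response saturates at a believable stoichiometry.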